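Block regeneration in a surgically injured zebrafish heart with a metalloproteinase inhibitor, and cells containing smooth muscle actin accumulate. You might call them activated fibroblasts, as you would in a mammal. Yet they lack a fibroblast reporter, and may come from the heart's lining.

Or take brown fat in a chilled mouse. Cells bearing F4/80 are dividing, so you announce that macrophages proliferate. But dendritic cells there carry F4/80 too, and probably supply most of that signal. In both cases, a marker earned its name in one setting and picks up strangers in another.

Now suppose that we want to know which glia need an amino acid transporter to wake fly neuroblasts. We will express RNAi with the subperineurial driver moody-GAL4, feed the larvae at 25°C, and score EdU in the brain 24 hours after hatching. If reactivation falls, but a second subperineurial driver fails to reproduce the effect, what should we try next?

Notice that we expect agreement only because two tools share a name. Such names record where somebody once looked, and each tool may reach different cells elsewhere. Our driver stands where actin and F4/80 stood, and the strangers are neuropil glia. In this brain at this age, moody-GAL4 labels most subperineurial glia and almost half of the neuropil glia. The second driver might simply be weaker, but we might also be crediting the surface with a job done deep inside. Another RNAi line won't tell us.

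So cross each driver to UAS-histone-RFP, match the age, food and temperature, and stain for the glial marker Repo. Classify every glial nucleus in whole hemispheres by position and shape, then count the labelled ones. Unlike a stain, our driver alters cells, so counting only gives us candidates. Repeat the knockdown with neuropil glia protected by a verified GAL80. If the defect persists, you have support for a subperineurial requirement.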